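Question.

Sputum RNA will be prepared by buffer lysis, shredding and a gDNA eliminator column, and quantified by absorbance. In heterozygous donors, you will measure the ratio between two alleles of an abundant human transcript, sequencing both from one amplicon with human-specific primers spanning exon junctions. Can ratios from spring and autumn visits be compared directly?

Model answer. Human genomic DNA would ordinarily be the concern, but these primers exclude it.

The plan does resemble those in which enclosed material escapes processing, as when protein clumped on beads digests incompletely, possibly because the enzyme cannot get inside. Sputum bacteria probably survive lysis, and their DNA persists in the RNA unless they are broken before the column. That inflates absorbance and reduces true input, which may well happen here.

To distort this answer, however, the shortfall must affect the two compared quantities differently. Both alleles share one tube and one primer pair, so any shortfall scales them equally, and an abundant transcript leaves ample template. Extract as planned, calculate each sample's allele ratio, and compare visits within each donor.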